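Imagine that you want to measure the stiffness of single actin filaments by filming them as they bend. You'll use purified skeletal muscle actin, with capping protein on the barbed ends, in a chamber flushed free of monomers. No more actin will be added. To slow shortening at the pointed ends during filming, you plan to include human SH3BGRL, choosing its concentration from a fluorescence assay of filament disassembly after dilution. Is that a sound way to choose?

It is, and I want you to see why. A disassembly curve misleads us when we use it to predict how well this protein stops growth. With purified skeletal muscle actin, SH3BGRL inhibits subunit addition at concentrations some two orders of magnitude below those that slow subunit departure. Someone planning to feed these filaments fresh actin would need to measure elongation.

Now look at our chamber. We have washed out the monomers and won't replace them, so the filaments are shrinking. That is exactly the process our assay measures. Whatever turns out to explain the protein's two potencies, the one we need is its potency against loss. A dose taken from a growth curve would leave our filaments almost unprotected.

So run the ordinary titration. Incubate capped, pyrene-labeled filaments with a series of SH3BGRL concentrations, dilute them, and fit each fluorescence decay with an exponential. Divide by the rate without SH3BGRL, pick a concentration that slows loss enough for your recording, and start filming.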